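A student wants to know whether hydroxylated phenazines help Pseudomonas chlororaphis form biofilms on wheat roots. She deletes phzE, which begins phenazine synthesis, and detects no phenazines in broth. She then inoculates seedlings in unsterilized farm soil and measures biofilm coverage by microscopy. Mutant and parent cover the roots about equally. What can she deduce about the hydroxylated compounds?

Such measurements arise from a chain of events. Cells make phenazine-1-carboxylic acid (PCA), PhzO hydroxylates it, and the products may affect biofilm. Below saturation, a rough model is

P = f × (I + E),

where P is product, I is internally made PCA, E is imported PCA, and f is the fraction converted.

Deleting phzE sets I to zero, leaving P = f × E. In pure broth E is zero, so nothing appears. Among soil neighbors E may be positive, so unchanged coverage cannot exclude the product, however often it is replicated.

To make P zero for every E, she must make f zero. She should therefore delete phzO in frame in the same parent and compare all three strains in soil. She should also feed each a noninhibitory dose of PCA, with solvent and PCA-only controls, measuring products and biofilm.

A soil defect confined to the phzO mutant, with feeding restoring products in the phzE mutant but not the phzO mutant, suggests external supply. Defects in both suggest internal synthesis, and no defect suggests dispensability. Complementation, cell counts and root extracts provide the checks.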